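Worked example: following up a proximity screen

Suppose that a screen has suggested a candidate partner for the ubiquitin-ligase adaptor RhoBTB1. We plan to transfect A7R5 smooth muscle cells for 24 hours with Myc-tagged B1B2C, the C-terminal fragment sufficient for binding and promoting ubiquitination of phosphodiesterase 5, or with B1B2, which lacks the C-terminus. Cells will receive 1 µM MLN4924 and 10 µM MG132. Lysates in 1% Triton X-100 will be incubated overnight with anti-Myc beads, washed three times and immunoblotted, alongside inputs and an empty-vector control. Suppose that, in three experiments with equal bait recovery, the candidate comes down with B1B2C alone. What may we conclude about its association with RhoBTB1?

The inputs show whether the candidate was available in each lysate, and the empty-vector control tests whether it sticks to the beads or antibody. B1B2 is the most informative comparison, because it carries the same tag and much of the same sequence. Since the two baits are recovered equally, the difference cannot be put down to having more B1B2C on the beads, and three experiments show that it is reproducible.

We might wonder whether the inhibitors manufacture the result. MLN4924 prevents cullin activation and MG132 blocks the proteasome, so both can raise the abundance of proteins that would otherwise be degraded. However, both baits receive the same treatment. If mere abundance were making the candidate stick, it should also appear with B1B2 or the empty vector, and it does not. The drugs serve to preserve an association that could otherwise end in the partner's destruction.

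We may conclude that the candidate associates specifically with the B1B2C fragment of RhoBTB1 under these conditions, and that the association requires the C-terminal region. As with any co-immunoprecipitation, the contact may be direct or through a complex. The result supports the screen and justifies testing whether RhoBTB1 promotes the candidate's ubiquitination, as it does for phosphodiesterase 5.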